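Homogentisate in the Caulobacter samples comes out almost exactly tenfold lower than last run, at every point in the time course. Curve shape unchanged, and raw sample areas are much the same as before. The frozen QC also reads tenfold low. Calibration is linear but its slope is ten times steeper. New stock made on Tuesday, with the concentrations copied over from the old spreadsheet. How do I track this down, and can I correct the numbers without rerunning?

Your new standards are most likely ten times more concentrated than the spreadsheet says. That would give a tenfold steeper slope and make both samples and QC read tenfold low with unchanged areas. You can probably correct the numbers without rerunning the samples.

1. Compare the raw standard areas between runs. If they are about ten times larger now, the fault is in the standards or their injection. If they are unchanged, look for a decimal or unit error in the calibration table.
2. Recalculate Tuesday's stock from the recorded mass and volume. Look for 10 mg/mL entered as 1 mg/mL, or a similar mismatch with the copied values.
3. If the stock is right, check for a skipped 1 in 10 intermediate dilution or the wrong pipette volume.
4. Check that the sequence used the same injection volume for standards and samples.
5. If the records don't settle it, weigh out an independent stock and inject a midrange standard beside Tuesday's equivalent and the QC. Make it fresh in dilute acid, such as 0.1% formic acid, and keep it cold and dark, since homogentisate oxidises readily.

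Once you have identified the error, enter the true standard concentrations and reprocess the run. Use the factor established from the records or the fresh stock, so that the QC remains an independent check. If the QC then falls within its usual limits, the correction is sound. Keep the original output with a note of what changed.

The one catch is range. Your lowest standard is probably ten times higher than intended, so early time points may fall below it, where a small intercept error matters. Run a correctly diluted series to cover them, and reinject those samples with it if the QC response has shifted or the corrected QC fails.

For next time, have the spreadsheet calculate concentrations from the mass and volumes, with those cells left blank in the template.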